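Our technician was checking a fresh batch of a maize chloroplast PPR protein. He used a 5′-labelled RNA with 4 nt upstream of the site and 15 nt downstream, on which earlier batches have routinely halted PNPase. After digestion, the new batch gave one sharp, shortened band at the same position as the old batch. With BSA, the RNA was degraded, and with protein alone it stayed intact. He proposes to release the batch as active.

A band like this arises when PNPase loads on the free 3′ end, removes nucleotides until it meets bound protein, and stops, leaving the labelled 5′ portion behind.

A downstream flank can cause trouble when the protein's strength as a barrier is unknown. The engaged enzyme may displace it and destroy the site, so that a true binder looks inactive. In such a first test, one would end the RNA within a nucleotide of the site and measure full-length survival. Support for that precaution is limited and differs among laboratories, so each pairing of protein and enzyme needs its own check.

Here that check already exists, because this protein routinely halts this enzyme on this very RNA. The tailed substrate is appropriate, and the shortened band can be read in the ordinary way. The BSA lane shows that the enzyme works and that the RNA does not stop it unaided. The protein-only lane argues against a contaminating nuclease.

He should release the batch as active in vitro and keep the same substrate, with an old batch alongside, for future preparations.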